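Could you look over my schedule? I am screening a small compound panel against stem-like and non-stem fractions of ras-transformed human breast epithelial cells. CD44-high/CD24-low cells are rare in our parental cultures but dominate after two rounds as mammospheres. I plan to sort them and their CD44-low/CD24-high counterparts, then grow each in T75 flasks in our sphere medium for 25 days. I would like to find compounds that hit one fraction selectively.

Enrichment in floating spheres arises largely because non-stem cells die, so it does not show that the medium holds cells in a stem-like state. In your T75s, expect that medium to lose the non-stem fraction and let the stem-like one produce epithelial CD24-high cells inside 14 days. I suggest this plan.

1. Pilot your medium and the one below on both fractions for two weeks, scoring viability, markers and appearance, because reports from different groups disagree.
2. Sort for the screen at better than 99.5% purity.
3. Change the expansion medium, which matters most. Unless the pilot argues otherwise, grow both attached in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Your 25 days fall within the month or so that both phenotypes can persist.
4. Passage each at its own measured pace, and compare CD44/CD24 with parental cells weekly and on screening day.
5. Confirm on separate aliquots that stem-like cells re-form spheres after dissociation, while non-stem cells make only tiny aggregates.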